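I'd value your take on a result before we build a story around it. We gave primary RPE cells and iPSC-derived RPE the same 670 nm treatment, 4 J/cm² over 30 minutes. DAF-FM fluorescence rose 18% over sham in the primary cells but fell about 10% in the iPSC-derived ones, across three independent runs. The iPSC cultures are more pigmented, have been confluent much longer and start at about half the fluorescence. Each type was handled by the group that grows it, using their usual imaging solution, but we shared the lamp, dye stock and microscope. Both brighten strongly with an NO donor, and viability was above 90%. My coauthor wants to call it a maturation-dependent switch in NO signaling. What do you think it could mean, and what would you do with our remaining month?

My first suspect is the imaging solutions, particularly their fuel, because each cell type had its own. In RPE cells, red light can raise the DAF-FM signal with pyruvate, do nothing without substrate and lower it with succinate. The last two also depress the baseline, which fits your dimmer iPSC cultures. The route of electron entry into mitochondria may be why, but that is unproven, and your cells may differ from an RPE line.

Differences in arginine, calcium, glucose or buffering can also change NO production, while serum and phenol red interfere with DAF-FM measurements. The donor supplies NO directly, so it doesn't rule this out. I wouldn't claim a maturation switch yet, since maturity is also confounded with cell source and handling.

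Pigment comes next. Melanin absorbs 670 nm light and could alter local redox chemistry. It also absorbs the dye's excitation and emission, which may explain the lower baseline, although constant attenuation alone cannot reverse a response.

Compare recipes today, then spend two weeks having one person test both cell types in both solutions and in DPBS with and without 8 mM sodium pyruvate, with matched shams, in three runs. Include unstained and cell-free dye wells, subtract background before calculating percentages, and report raw fluorescence too. If the direction follows the solution, you have your explanation. If the difference disappears in every solution, suspect handling.

If it follows the cells, use week three for L-NAME (1 mM, one hour beforehand) and a sensitive nitrite assay. Use week four to compare younger and older cultures of the same iPSC line, plating the younger ones now, and pale and dark areas within wells. Should time run out, report different DAF-FM responses in the two preparations, give both recipes and offer maturation as a hypothesis.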